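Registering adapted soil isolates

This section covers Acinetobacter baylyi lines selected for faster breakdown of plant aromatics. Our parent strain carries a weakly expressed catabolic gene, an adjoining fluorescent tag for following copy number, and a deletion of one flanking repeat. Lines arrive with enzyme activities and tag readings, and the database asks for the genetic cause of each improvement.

1. Maintain selection, because amplified arrays shrink without it.
2. Test dosage even when the tag is unchanged. Brightening suggests amplification, but repeat-independent duplications survive our deletion, can omit the unselected tag, and may outcompete promoter mutants.
3. Run qPCR to count the catabolic gene itself. At efficiencies near 100%, copies equal 2^(−ΔΔCt), where ΔΔCt is target Ct minus distant single-copy reference Ct, less the parental difference. Parental replicates define one copy.
4. Sequence the promoter, since both changes can coexist.
5. Register a cause only after reconstruction or junction sequencing, because neither route's frequency is established here.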